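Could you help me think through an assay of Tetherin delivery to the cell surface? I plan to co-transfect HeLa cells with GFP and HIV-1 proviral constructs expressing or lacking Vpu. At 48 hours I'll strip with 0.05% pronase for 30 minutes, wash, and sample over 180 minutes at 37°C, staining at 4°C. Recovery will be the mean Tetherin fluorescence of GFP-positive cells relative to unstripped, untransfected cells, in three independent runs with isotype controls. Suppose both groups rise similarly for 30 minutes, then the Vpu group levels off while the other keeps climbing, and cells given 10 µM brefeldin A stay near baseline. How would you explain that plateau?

Mean fluorescence could mislead if a few bright, Vpu-negative cells dominated the GFP gate. That would tend to hide a plateau, however, and co-transfection usually overlaps well. The mean suits a measurement of surface amount, whereas percentage positive would saturate while Tetherin was still accumulating.

The untransfected reference has experienced neither pronase nor transfection, but the same denominator scales both curves and cannot flatten just one. What does not cancel is their starting state: after 48 hours, Vpu cells already have less surface Tetherin. Their plateau may therefore represent complete recovery to their own lower level, which unstripped GFP-positive cells from each group would show.

The plateau is best explained as a real, Vpu-dependent limit on surface accumulation. Brefeldin A indicates that recovery requires sensitive membrane traffic, chiefly the secretory route. The shared early rise plausibly reflects Tetherin already in transit, after which Vpu's trapping of newly made and recycling protein around the trans-Golgi network, with diversion to degradation, leaves supply only matching removal. Delivery need not have stopped. Faster removal could also produce a similar initial slope and an earlier plateau, so assigning the effect specifically to delivery requires an antibody internalisation comparison.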